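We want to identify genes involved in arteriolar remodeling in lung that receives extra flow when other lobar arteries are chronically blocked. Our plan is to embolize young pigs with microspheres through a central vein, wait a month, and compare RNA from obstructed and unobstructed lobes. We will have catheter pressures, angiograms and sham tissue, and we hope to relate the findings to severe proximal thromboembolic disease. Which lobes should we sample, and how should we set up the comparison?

A gene list from that design would mislabel responses to scattered beads as responses to extra flow. Venous microspheres lodge peripherally throughout the lungs, leaving neither blocked lobar arteries nor a reliably spared lobe.

Create those territories first, using only size 0 silk cut to 15 cm, which forms persistent proximal plugs. In 25–30 kg pigs, deliver 15–30 strands per session through a selectively placed sheath, one per saline flush. Embolize left, right, then left in consecutive weeks, always preserving the right cranial branch. Halt above mean pulmonary pressures of 40, 45 and 50 mmHg, respectively, or sooner with falling output, complete occlusion or mean systemic pressure under 60 mmHg. Budget for deaths.

Four weeks later, pressure should approach 50 mmHg. Sample the right cranial lobe and a plugged lobe, compare each with its sham counterpart, and account for pairing within pigs.

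The method has little replication, so verify plug location and cranial arteriolar thickening before sequencing. Inflammatory transcripts near silk may reflect a foreign-body reaction.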